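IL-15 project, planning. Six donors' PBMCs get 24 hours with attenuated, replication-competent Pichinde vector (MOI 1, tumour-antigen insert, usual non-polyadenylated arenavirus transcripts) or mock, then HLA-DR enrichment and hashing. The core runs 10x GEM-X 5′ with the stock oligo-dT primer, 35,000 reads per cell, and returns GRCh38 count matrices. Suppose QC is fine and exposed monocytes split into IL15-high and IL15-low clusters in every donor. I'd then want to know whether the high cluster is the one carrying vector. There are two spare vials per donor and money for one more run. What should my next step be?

My matrices can't tell me, because GRCh38 contains no vector sequence. It's tempting to conclude that the libraries can't either, given oligo-dT priming and transcripts without tails, and to spend the last run on vector-specific primers. But oligo-dT also primes internally at A-rich stretches, and replicating arenavirus RNA can be very abundant. In the 5′ chemistry the cell barcode arrives by template switching, so those cDNAs can be barcoded like any other. There may well be usable vector reads sitting among the unmapped ones.

Would they distinguish anything by 24 hours? MOI 1 describes only the starting mixture. The vector can spread, and monocytes can swallow infected debris, so a little RNA might be everywhere by harvest. Meanwhile, interferon from the first infected cells will have been inducing IL15 in their neighbours, while viral nucleoprotein may dampen that response in heavily infected cells. The high cluster could easily be the bystanders. That argues for comparing amounts of vector RNA per cell in either direction, and a repeat at the same time point would face the same biology.

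Free viral RNA could also contaminate droplets, but empty droplets and any hashed mock cells sharing the lane give me a background estimate. The harder problem is dropout. Inefficient capture means a zero won't prove a cell uninfected, and a cluster with more total RNA could look falsely enriched. Still, I'm comparing whole clusters across six donors, which tolerates sparse detection if I account for depth.

So I'll ask the core for the FASTQs and realign to GRCh38 plus the vector segments and insert, counting both orientations and excluding any insert sequence shared with human genes. I'll compare depth-adjusted vector counts between clusters within each donor against that background. I think usable signal is more likely than not, though I can't count on it. The vials stay frozen, and I'll buy the targeted-primer run only if those counts prove too thin.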